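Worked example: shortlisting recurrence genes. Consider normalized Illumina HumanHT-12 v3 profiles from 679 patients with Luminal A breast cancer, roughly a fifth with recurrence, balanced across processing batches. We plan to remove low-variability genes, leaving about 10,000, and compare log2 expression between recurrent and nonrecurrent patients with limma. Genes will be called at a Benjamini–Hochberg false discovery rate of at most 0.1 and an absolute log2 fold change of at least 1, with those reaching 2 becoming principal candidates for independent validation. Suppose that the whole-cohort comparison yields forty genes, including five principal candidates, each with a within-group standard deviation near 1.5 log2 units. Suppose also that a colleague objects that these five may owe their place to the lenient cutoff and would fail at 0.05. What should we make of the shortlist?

Let's put the group sizes on the board: about 136 patients with recurrence and 543 without. Our colleague's concern would be fair for genes that only just passed, since a false discovery rate of 0.1 admits some that 0.05 rejects. So we need to see how near that boundary these five lie.

With a within-group standard deviation of 1.5, the standard error of the difference is 1.5 times the square root of (1/136 + 1/543), or about 0.144 log2 units. A principal candidate differs by at least 2, giving a t statistic of roughly 14 or more. With 677 residual degrees of freedom, limma's variance moderation will hardly move that.

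Now let's try a harsher standard than our colleague asks for. Bonferroni correction at 0.05 across 10,000 genes requires p below 0.000005, or a t of about 4.6. We would reach that with a difference of only about 0.66 log2 units. For our five to fail, their standard errors would have to be three times what we calculated. Even a gene at the fold-change threshold of 1, with similar scatter, gives a t near 7. For such genes, the fold-change requirement is doing the selecting.

We might also ask whether picking the largest effects has exaggerated them. It may have a little, but an error of one or two standard errors is only about 0.15 to 0.3 log2 units. That could move a gene across the principal-candidate line without threatening its association with recurrence.

So we keep the shortlist. All five principal candidates would pass at 0.05, and at far stricter cutoffs, as their adjusted p values will show our colleague. They are strongly associated with recurrence in this cohort and should go forward to independent validation as planned.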